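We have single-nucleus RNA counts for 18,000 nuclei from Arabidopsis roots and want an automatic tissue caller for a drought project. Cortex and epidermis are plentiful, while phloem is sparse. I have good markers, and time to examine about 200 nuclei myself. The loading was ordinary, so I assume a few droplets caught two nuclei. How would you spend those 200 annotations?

Run a doublet filter first, then spend them on the nuclei your model finds most ambiguous. You might be tempted to dodge mixed droplets by aiming at middling ambiguity, around the 75th percentile. Once data are clean, that tends to do worse than choosing blindly, perhaps because it gives up both broad coverage and the hardest boundaries.

For a seed set, visit each expected tissue in turn and take its best remaining nucleus by mean marker expression, until you have about 20. Label these and build a random forest on about 20 principal components. Convert each unlabeled nucleus's class probabilities to entropy, H = −Σ p log₂ p. Annotate the ten with the largest values and rebuild, looping until your budget is gone. Throw out dubious nuclei one by one, and confirm that phloem is being picked.

The size of the benefit in roots is unknown, especially if many doublets remain. An annotated root atlas lets you check it. Compare with 200 random labels over about ten train-test splits, scoring balanced accuracy on the held-out nuclei.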